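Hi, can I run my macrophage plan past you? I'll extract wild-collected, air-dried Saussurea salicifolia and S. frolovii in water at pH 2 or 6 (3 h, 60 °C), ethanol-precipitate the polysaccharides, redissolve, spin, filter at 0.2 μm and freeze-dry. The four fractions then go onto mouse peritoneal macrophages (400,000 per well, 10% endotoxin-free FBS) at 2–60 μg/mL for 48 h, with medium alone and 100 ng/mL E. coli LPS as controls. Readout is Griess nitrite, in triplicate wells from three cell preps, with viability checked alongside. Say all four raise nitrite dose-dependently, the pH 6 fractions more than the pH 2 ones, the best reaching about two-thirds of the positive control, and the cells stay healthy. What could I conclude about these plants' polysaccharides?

You could conclude that the fractions stimulate nitric oxide production, but not yet that the plant polysaccharides are responsible. Bacterial endotoxin could produce the whole pattern.

Wild, air-dried plants carry Gram-negative bacteria, and their LPS extracts into warm water, precipitates with ethanol and passes a 0.2 μm filter. Just 0.01% by weight would deliver 6 ng/mL at your top dose, enough to induce substantial nitrite in responsive macrophages. That response would be dose-dependent and leave the cells healthy. Warm acid can also damage LPS, so weaker pH 2 fractions fit either explanation. Clean serum and your two controls don't tell you what the fractions contain.

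Measure endotoxin in each fraction with a recombinant factor C assay, which avoids glucan false positives, and check spike recovery. Then retest after endotoxin removal, matching carbohydrate doses, or with polymyxin B, including LPS-spiked fractions to confirm the treatment works. If activity survives while the spike's effect disappears, you have a good case for the plant material, and the pH comparison becomes worth interpreting.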